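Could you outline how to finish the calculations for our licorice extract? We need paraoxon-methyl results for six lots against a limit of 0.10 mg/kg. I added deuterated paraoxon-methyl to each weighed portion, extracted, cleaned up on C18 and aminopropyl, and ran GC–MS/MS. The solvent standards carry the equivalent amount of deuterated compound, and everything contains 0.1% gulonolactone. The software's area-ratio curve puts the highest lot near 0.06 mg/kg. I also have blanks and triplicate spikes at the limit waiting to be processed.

An analyte and its isotopically labelled analogue behave almost identically during extraction and injection, so their area ratio survives losses that shrink both peaks. That makes your usual calculation appropriate.

Trouble arises when paraoxon-methyl or fenchlorphos oxon in a herbal extract is measured against solvent standards with nothing to compensate for the matrix. Results can then be about half the truth despite gulonolactone, which may itself contribute in combination with matrix. Your deuterated compound went into both samples and standards, so any such suppression of paraoxon-methyl cancels. Finish the batch as follows.

1. Confirm retention times and ion ratios, and check that the labelled peak is strong enough to integrate reliably in every injection.
2. Inspect the blanks for contamination, including any native signal contributed by the labelled material.
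3. Divide each native peak area by its labelled peak area. Fit the standards' ratios against concentration, and check that the range covers your reported results and the limit.
4. Calculate each concentration as (area ratio − intercept)/slope. Convert to mg/kg using the portion mass and nominal extract volume, allowing for any dilution or concentration.
5. Calculate spike recovery as 100 × (spiked result − unspiked result)/added concentration. Require 70–120%, with an RSD of 20% or less across the triplicates.
6. If those routine controls pass, report the calculated values and apply your normal rule for measurement uncertainty. A confirmed 0.06 mg/kg is below your 0.10 mg/kg limit.

Do not double the results or divide them by the absolute recovery of the labelled compound, because the ratio has already made that correction. There is also no reason to hold a lot merely because it exceeds half the limit, or to repeat these injections without protectant. This conclusion covers paraoxon-methyl, and any other pesticides you report depend on their own validation.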